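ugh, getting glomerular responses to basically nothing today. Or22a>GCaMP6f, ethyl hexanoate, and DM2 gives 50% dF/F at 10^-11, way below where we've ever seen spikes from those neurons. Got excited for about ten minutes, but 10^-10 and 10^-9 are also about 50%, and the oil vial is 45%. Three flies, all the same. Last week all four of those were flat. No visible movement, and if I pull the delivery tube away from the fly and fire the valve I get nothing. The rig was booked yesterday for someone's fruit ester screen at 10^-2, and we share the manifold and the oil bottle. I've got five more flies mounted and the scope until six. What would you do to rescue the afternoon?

I'd bypass the shared manifold and ditch that oil now. This is almost certainly ester carryover from yesterday: Or22a is very sensitive to fruit esters, and a 45% blank would swamp your dilutions. The manifold and tubing are likeliest, followed by the oil bottle.

Spend ten minutes on a fly you've already used. Puff a clean, empty vial through the manifold, then use fresh Pasteur pipettes on a clean air line to test air alone, the shared oil and unopened oil. A response to the empty vial implicates the delivery path, while a response to shared oil by pipette implicates the bottle. It could be both.

Remake the dilutions with fresh oil, vials and caps, and deliver through new tubing or one pipette per dose, with 10 µL on filter paper. Keep the five mounted flies humid and away from the rig meanwhile. Once oil is flat and a usual working dose responds, run them from low to high with blanks between. Pipette doses won't match the olfactometer's, so analyse them separately.

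If you have no clean blank within an hour, use the time to clean up. Replace the tubing, rinse solvent-safe parts with ethanol and purge with clean air overnight. Tell whoever ran the screen, since their later trials may have carryover too.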